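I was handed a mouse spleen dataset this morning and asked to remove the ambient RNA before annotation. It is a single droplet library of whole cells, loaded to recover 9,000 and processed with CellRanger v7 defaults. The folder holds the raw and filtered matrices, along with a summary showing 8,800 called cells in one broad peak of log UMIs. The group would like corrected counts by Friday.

I should keep the automatic calls and run SoupX in the ordinary way.

The time to distrust those calls is when they run well past the loading target and the extras pile up in a second, low-UMI peak. Those barcodes are probably empty droplets or damaged cells. SoupX judges contamination from marker genes turning up in clusters that should lack them, so a cluster of empties looks almost wholly contaminated and can push the estimate up severalfold. In that case I would rerun with `--force-cells` about 20% over target, make sure some of the low peak survived, and trim at the trough.

Here I have 8,800 calls against 9,000 expected, all in one peak. There is no surplus to remove and no trough to cut at. Forcing 10,800 would only bring in 2,000 barcodes that CellRanger had already rejected.

My steps are therefore the usual ones.

1. I will normalise and cluster the filtered cells, checking that the clusters have recognisable spleen markers.
2. I will build the `SoupChannel` from the complete raw matrix and the unnormalised filtered counts. The raw matrix supplies the empty droplets that define the ambient profile.
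3. I will attach the cluster labels with `setClusters`.
4. I will run `autoEstCont` and read the estimate before using it. Whole-cell preparations commonly fall within 0–10%, and anything far higher would send me back to inspect the calls and clusters.
5. If the value is reasonable, I will run `adjustCounts`.
6. I will compare a few genes before and after. Haemoglobin transcripts should fade from lymphocytes, while B cells and T cells should keep their own markers.

Then I can send the corrected matrix for annotation, with a note giving the estimate and stating that the default cell calls were used.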